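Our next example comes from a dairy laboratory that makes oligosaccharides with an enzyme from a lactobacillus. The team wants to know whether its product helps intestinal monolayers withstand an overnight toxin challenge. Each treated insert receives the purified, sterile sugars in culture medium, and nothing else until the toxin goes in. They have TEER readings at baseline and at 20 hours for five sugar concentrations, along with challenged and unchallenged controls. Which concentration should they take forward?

The usual approach is to compare treatment concentrations with the challenged control, and it can mislead when every well also contains one heavy inoculum of live lactobacilli. Joint protection can vanish above 10⁷ cfu/mL, so there you would titrate the bacteria tenfold around 10⁵ under challenge. But look at what these inserts received: sterile sugars. There is no inoculum to get wrong. So go ahead as usual. Divide final TEER by baseline, plot that against concentration alongside the controls, and confirm the lowest concentration that protects well.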